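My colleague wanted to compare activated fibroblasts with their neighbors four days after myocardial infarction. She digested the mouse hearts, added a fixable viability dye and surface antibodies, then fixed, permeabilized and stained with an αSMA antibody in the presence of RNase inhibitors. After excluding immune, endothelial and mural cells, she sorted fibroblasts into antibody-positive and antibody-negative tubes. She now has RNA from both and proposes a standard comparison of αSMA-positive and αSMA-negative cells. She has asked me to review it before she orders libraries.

Sorted expression data arise by dividing cells on a fluorescent signal, so each tube's meaning depends on what produced that signal. When it is GFP driven by the αSMA promoter, fluorescence can trail the protein. Four days after infarction, that can leave most myofibroblasts among the supposed negatives.

Her signal came from an antibody bound to αSMA itself. A cell containing the protein could be stained without waiting for any reporter, so the early harvest creates no such problem. Her labels are appropriate, and she should proceed with the comparison.

The remaining work is ordinary quality control. She should confirm that her threshold agrees with identically processed fluorescence-minus-one and uninjured controls, check RNA quality, and verify that Acta2 RNA is enriched in the positive fraction and low in the negative one. She can then prepare libraries with a kit suited to fixed material and test for differential expression, pairing the two fractions from each heart. There is no reason to repeat the sort on a later day.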